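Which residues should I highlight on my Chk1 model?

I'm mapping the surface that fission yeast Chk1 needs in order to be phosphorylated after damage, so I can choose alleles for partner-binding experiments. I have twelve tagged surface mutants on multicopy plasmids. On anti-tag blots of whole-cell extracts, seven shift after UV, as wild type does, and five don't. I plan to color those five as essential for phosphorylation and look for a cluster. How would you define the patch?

Leave those five gray for now, because your patch depends on negative calls that these blots cannot support. Multicopy Chk1 has a low shifted fraction, and a mutant that retains some phosphorylation may show no upper band. Seeing wild type shift on the same membrane does not exclude that. Settle the calls by immunoprecipitation and phospho-specific blotting first.

1. Grow the five alongside wild type, S345A and empty vector. Keep an untreated portion, irradiate the rest on filters at 100 J/m², and allow enough recovery in medium for strong wild-type phosphorylation.
2. Break the cells with beads in cold buffer (10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors). Clear with a slow spin.
3. Combine 10 mg of protein with mouse anti-tag antibody in 500 µL, choosing the antibody amount by Chk1 depletion. Rotate for an hour at 4°C, then for another with 50 µL of protein A beads.
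4. After three washes in lysis buffer, boil for five minutes in 120 µL of 2× Laemmli.
5. Load 55 µL on each of two 8% gels. Blot one for fission yeast phospho-S345, and use rabbit anti-tag on the other to assess recovery.

Then use three colors. The first marks mutants with a clear shift or any reproducible induced phospho-band. The second marks "no detectable S345 phosphorylation," which requires an absent band, recovery comparable to wild type, a wild-type response and blank negative controls. Everything else stays gray. Look for your candidate patch using only the second group, and remember that it concerns S345 alone.

The follow-up rests on sparse evidence, so check UV survival and suspect sensitivity if a negative allele protects cells. Retest your chosen alleles after integration too, since a mutant that works in multiple copies can fail in one.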